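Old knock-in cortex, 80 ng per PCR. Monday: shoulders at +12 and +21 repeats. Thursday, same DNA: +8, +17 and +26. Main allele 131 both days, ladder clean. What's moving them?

Most likely it's chance variation between PCRs. Mouse DNA at 80 ng holds about 13,000 copies of a heterozygous allele, but with repeats this long, shoulders can change position and height even at that input. The cause isn't settled, but far fewer copies may be amplifying, so a few expanded molecules show up with their own stutter. The steady 131 and clean ladder rule out sizing drift. Three things could contribute:

- Poor amplification through the repeat can create a bottleneck even with good DNA. Clean it up to remove inhibitors, and use a GC-rich buffer with thorough denaturation.
- The DNA may be degraded or overestimated, especially if the 80 ng came from a NanoDrop. Check by Qubit and gel, then increase input or re-extract.
- If the shoulders are barely above baseline, they may be noise. Reinject the same product, and load more if they move.

The quickest test is four replicate PCRs each at 20, 80 and 240 ng from one master mix. Sampling bumps should move or smooth out at high input while real peaks stay put, whereas inhibition improves on dilution.

Old cortex should contain real expansions, but don't treat these particular shoulders as distinct populations. To report individual peaks, start with three to five independent PCRs for every animal. Give each peak's mean position and height, their SDs, and how many reactions showed it.

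If few peaks recur, average the normalised traces and report an expansion index across the whole tail. Extra cycles won't help. If you need the frequencies of rare long alleles, use small-pool PCR.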